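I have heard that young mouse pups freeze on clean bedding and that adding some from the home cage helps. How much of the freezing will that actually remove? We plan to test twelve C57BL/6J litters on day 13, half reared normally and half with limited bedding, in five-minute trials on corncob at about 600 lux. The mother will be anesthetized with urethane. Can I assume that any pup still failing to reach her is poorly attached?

You can expect about nine in ten normally reared pups to approach on the mixture, whereas bench experience is that most pups freeze on an entirely clean floor. That does not give an exact amount of freezing removed. The advantage has not been proven side by side, the ratio is not shown to be optimal, and the cause of the freezing is unknown.

Nor will every pup arrive. Expect half to three quarters of your limited-bedding pups not to approach even on the mixture. They may remain where you put them or head away, so non-arrival alone cannot be read as poor attachment.

Your conditions match those behind these expectations, so you can use the recipe directly. Set aside enough soiled bedding from each litter's cage, holding the sampling spot and the days since cage change constant. Plan ahead for the limited-bedding cages, where there is less to collect. For each trial in a standard mouse cage, stir 30 cc of it into 100 cc of clean corncob and level it across the floor.

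Put the mother in the same position every time, release a single pup at one end, and film from above for five minutes. Provide warmth for her and for the pups awaiting their turn. After each trial, clean and dry the cage and make up a new floor from the appropriate litter's supply.

On the video, outline one zone along her belly and another along her back. Record whether the pup enters either, how soon, how long it spends in them and its mean distance from the nearer zone. Measure immobility as its own outcome. Censor non-arrivals at five minutes instead of discarding them, and account for litter when comparing groups.

Use the mixture for all twelve litters, and interpret any shortfall in approach together with the immobility scores.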